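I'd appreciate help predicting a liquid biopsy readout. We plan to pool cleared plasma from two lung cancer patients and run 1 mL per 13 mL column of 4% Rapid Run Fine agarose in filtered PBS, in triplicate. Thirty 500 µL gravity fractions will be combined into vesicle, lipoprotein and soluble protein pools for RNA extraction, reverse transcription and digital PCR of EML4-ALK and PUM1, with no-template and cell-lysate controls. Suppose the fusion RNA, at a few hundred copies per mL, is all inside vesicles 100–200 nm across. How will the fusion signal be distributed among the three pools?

The deciding detail is the 4% agarose, whose pores admit particles up to roughly a few tens of nanometres. Vesicles of 100–200 nm are excluded and will travel in the void volume, about a third of your 13 mL bed. Expect them at roughly 4–6 mL, or around fractions 8–12 counted from loading, ahead of most LDL and well ahead of HDL and albumin. Chylomicrons and large VLDL will accompany them, which affects purity but does not move the fusion RNA.

Is a few hundred copies enough to see that pattern? If you load 300 and, as a rough estimate, 10–30% make it through the column, extraction and reverse transcription into the PCR, you would count 30–90 per column. That gives about 10–20% counting noise, which cannot disguise such a lopsided distribution with clean no-template controls.

Nearly all the recovered fusion signal should be in the vesicle pool in each replicate, with at most a few copies tailing into the lipoprotein pool and essentially none in the soluble protein pool.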